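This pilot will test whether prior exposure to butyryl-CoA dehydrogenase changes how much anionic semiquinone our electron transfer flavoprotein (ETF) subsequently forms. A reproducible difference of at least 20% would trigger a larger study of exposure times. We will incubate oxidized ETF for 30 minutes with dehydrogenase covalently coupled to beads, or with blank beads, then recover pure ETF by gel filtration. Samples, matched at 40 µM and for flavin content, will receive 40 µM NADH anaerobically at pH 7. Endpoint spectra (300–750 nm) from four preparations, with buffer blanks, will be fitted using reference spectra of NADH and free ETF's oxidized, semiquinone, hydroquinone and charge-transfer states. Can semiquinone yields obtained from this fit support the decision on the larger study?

The fit is useful only if its reference spectra describe what is in the cuvette, so my first concern is the dehydrogenase. It carries its own flavin, can accept electrons from ETF, and could perturb ETF's spectrum on binding. Any of these would undermine a fit built from free ETF. Here, however, it is covalently immobilized, and the ETF is recovered pure by gel filtration before NADH is added. Free ETF is therefore the appropriate reference in both arms.

Handling could also create a difference through protein adsorption or flavin loss. The blank beads control for incubation and recovery, while matching both protein and flavin content keeps the ratio of reductant to flavin equal. That matters because semiquinone yield depends on the extent of reduction. Anaerobic conditions address reoxidation, and the common pH keeps the radical's protonation comparable.

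Next is whether the components can be distinguished. Anionic semiquinone absorbs strongly near 370 nm, overlapping NADH and oxidized flavin, so a single wavelength would be ambiguous. The full range adds the NADH maximum at 340 nm, the oxidized band near 450 nm and the long-wavelength charge-transfer absorption, and all these species are included in the fit. The NAD⁺ produced contributes negligibly above 300 nm except through charge transfer. As for sensitivity, if 10 µM semiquinone formed, a 20% change would correspond to roughly 0.02 to 0.03 absorbance units in a 1 cm cell, well above instrument noise. Four preparations will show whether such a difference is reproducible.

The subtler possibility is that exposure leaves a lasting change in the flavin or its environment, altering the spectrum itself. Nothing described points to this, and a change large enough to mimic a 20% shift would be expected to leave structured residuals across so wide a range. It would also be a real effect of exposure, which would favour the same follow-up. Conversely, an effect that decays during gel filtration would be missed, but the question concerns what persists in recovered ETF.

None of these concerns changes the design. The fitted semiquinone yields can support the decision on the larger study, and I recommend running the pilot as planned with the stated 20% criterion.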